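Drying blood on a card is supposed to preserve its metabolites for later analysis. But extract that card with water, freeze the extract, and the metabolite NAD+ can actually increase. Enzymes have probably survived and are making more of it.

Now think of a botanist dosing roots with a chitin fragment to test their sensitivity. The roots' enzymes shorten it within minutes, and the weakened stimulus makes them look unresponsive. One reading rises and the other falls, but both come from mixtures that are still reacting.

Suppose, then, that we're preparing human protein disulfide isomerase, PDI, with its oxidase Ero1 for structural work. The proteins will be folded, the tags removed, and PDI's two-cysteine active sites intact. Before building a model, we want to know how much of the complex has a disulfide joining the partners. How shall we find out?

Notice that this sample carries its own cutting tool. The bond is our chitin, and PDI's second, resolving cysteine is our enzyme. You might block it with N-ethylmaleimide, NEM, and run a gel. But it is apparently buried, survives the treatment, and strikes during unfolding. Free monomers accumulate as the NAD+ did, and you might omit a real bond from your model. An inhibitor helps those roots, whereas piling on NEM achieves nothing here.

So take the wild-type gel as a floor. Measure the co-purified ratio on a reducing gel. Change the resolving cysteine, Cys400, to alanine, give both complexes 20 mM NEM for ten minutes, and check that they migrate alike unreduced. Expect the mutant to be mostly linked. Since it can also hold a normally fleeting bond, report all three measurements together.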